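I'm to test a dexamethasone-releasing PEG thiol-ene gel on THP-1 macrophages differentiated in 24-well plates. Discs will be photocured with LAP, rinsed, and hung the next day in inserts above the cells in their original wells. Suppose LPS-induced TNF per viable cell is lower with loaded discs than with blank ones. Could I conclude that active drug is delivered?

Differentiated cells and a reactive curing step appear in one plan, and maturation can change what cells withstand. THP-1 macrophages lifted from plastic and photoencapsulated can die, possibly from radicals, which could mimic suppression. Labs differ on this, so anyone embedding them should check survival, and by default cast monocytes before giving 200 nM PMA for 72 hours.

But that injury requires the cells to go through encapsulation. Mine are never detached, never depend on the gel for attachment, and meet it long after the radicals have gone. Lower TNF against blank discs would support delivery of active drug. I'll differentiate on plastic as planned.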